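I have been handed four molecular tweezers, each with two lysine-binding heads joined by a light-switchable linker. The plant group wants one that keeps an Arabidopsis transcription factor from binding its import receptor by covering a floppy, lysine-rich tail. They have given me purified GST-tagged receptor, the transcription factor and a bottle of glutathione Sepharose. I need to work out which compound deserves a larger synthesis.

Normally I would run competition pull-downs, but such tweezers can adsorb to Sepharose, so my winner might simply be whichever stays off the beads. I will use fluorescence anisotropy in solution. I need a dye-labelled tail peptide at about 50 nM, preincubated with each compound at 20 µM, if soluble. Receptor goes in last, because a tight complex may resist displacement. I will titrate it to saturation, holding peptide and compound constant, and fit the apparent KD. Dividing by the compound-free KD gives each shift, and the largest reproducible shift decides.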